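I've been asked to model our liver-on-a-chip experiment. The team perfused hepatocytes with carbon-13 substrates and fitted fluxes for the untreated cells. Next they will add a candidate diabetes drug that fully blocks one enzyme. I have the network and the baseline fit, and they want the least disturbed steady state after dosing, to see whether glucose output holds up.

My instinct is to minimize squared flux changes. But if I multiplied one reaction's coefficients by ten, identical chemistry would carry a tenth of the flux and a hundredth of the penalty. My answer would depend on how someone typed the equations. Coefficient times flux stays fixed, so I should compare metabolite turnovers, as MiMBl does. I'll split reversible reactions, total each intracellular metabolite's production, and minimize the summed absolute changes from baseline, keeping steady state and bounds with the target blocked. Rescaling reactions, along with their bounds and baseline fluxes, should leave that minimum untouched.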